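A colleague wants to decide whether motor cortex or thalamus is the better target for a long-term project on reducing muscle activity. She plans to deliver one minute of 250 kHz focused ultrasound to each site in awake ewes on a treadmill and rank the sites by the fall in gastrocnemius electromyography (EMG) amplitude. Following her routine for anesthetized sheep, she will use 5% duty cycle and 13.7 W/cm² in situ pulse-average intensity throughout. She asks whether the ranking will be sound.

Most awake ewes toss their heads or move abruptly under the exposure she proposes, even when they are used to wearing the equipment. That threatens the ranking, because the suppression at either site is only about 5% of EMG amplitude. Movement from a disturbed animal could swamp so small a change, and the apparent winner might reflect how the sheep reacted.

The plan needs a dose-setting stage. Each ewe should receive about ten seconds of the suppressive pulsing, repeated at progressively lower intensity until she carries on undisturbed. In situ intensity is estimated as 0.256 times the free-water value. My colleague should anticipate finishing near 5 W/cm² in most animals and well below that in the odd one. Most sheep still show suppression at each target at the dose they tolerate.

For the comparison itself, she should record both legs, analyze 30-second segments, and randomize on-target, off-target and no-ultrasound sessions. I recommend ranking the two sites only from recordings made at an intensity that leaves that particular ewe undisturbed.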